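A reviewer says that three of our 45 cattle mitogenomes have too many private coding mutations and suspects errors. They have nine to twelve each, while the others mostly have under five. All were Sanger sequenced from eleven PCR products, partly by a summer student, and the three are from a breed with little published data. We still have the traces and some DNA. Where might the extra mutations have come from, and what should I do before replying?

The reviewer could be right, although a poorly sampled breed can have real variants that only look private. I'd first map the mutations onto your eleven amplicons, because their distribution helps separate the causes.

- Base-calling or editing errors are my first suspicion, especially near read ends or with single-strand coverage. Have someone reread the traces blind, and resequence doubtful sites.
- Real divergence gives clean, scattered, mostly synonymous transitions, often shared among related animals. Check the haplogroups and compare with the closest published genomes, including indicine and rare taurine lineages.
- A swapped or contaminated product gives a cluster in one amplicon that matches another animal or haplogroup. Repeat it from the original DNA, along with at least one other amplicon that distinguishes the two lineages. The odd product is usually the intruder, but it can reproduce because it is correct and the rest came from another animal. If the other amplicon changes, resequence the whole genome.
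- A nuclear mitochondrial copy also gives a cluster, sometimes with double peaks, stops or frameshifts. BLAST it against the cattle nuclear genome and reamplify with different primers, since the originals may reproduce it.

With at most 36 sites, I'd confirm them all on both strands from fresh PCRs, prioritising amino acid changes if DNA is short. If errors turn up, audit the other 42 genomes and rerun the affected analyses.

Give the reviewer a table of each variant, its coding effect and its verification, and update any GenBank records. If a genome can't be verified, mask the doubtful sites or drop it, and show whether your conclusions change.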